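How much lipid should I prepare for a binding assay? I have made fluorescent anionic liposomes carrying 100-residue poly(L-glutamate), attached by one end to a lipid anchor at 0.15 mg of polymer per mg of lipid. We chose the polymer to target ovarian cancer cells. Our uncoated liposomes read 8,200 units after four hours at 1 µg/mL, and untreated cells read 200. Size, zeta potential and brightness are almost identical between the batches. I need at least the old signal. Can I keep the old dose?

Run a pilot against your uncoated liposomes before committing to a dose, and expect the coated ones to associate about tenfold less. Bare liposomes already bind cells. At your loading, end-anchored poly(L-glutamate) probably forms a hydrated brush that obstructs this contact, which size and zeta potential will not reveal.

The predicted signal is A + r(S − A), where A is autofluorescence, S is the bare reading and r is association relative to bare particles. With r = 0.1, you get about 1,000 units. Prepare roughly ten times the lipid, plus pilot material.

Test bare liposomes at 1 µg/mL beside coated ones at 1, 3, 10 and 20 µg/mL. Subtract autofluorescence, correct for brightness, and divide coated by bare signal per dose in the linear range to obtain r. Interpolate your dose, checking viability and wash background.

The tenfold estimate rests on one ovarian line, and extra lipid may not restore the signal. If it plateaus too low, try adsorbing the polymer over poly(L-arginine), which can raise association about tenfold above bare liposomes.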